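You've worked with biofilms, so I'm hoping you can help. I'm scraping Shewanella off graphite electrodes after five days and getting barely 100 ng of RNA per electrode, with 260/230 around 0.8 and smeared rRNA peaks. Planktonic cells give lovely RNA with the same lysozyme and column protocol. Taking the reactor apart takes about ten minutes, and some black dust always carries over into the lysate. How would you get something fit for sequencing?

My best bet is that the RNA degrades during dismantling and lysozyme digestion, with poor biofilm lysis and adsorption to graphite then reducing the yield. I'd stabilise the cells immediately and switch to bead beating in TRIzol.

Keep the electrode poised until the last moment and arrange to pull it first, getting it into RNAprotect or ice-cold 5% phenol in ethanol, diluted about 1:5 in medium, within a minute. If that's impossible, drain the reactor and flood it with RNAprotect before dismantling. Ten minutes of oxygen and lost potential would change the transcriptome even if the RNA survived.

Scrape gently under the stabiliser, pellet everything and add 1 ml of TRIzol. Beat with 0.1 mm beads for three 30 second bursts, cooling on ice between them. Small electrodes can go straight into TRIzol instead. Spin at 12,000 g for five to ten minutes in the cold and transfer the supernatant before adding chloroform, so graphite never reaches a column. Clean the aqueous phase on a low-elution column with DNase, add an extra ethanol-based wash and elute in 15 µl. The poor 260/230 probably reflects guanidine or polysaccharide, but the ratio is unreliable at a few ng/µl, so judge by Qubit and a Pico chip.

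Before using another reactor, split a small planktonic sample three ways and use your old protocol: process one immediately, one after a ten minute delay and one with graphite dust added. Smearing after the delay implicates handling, while loss with dust implicates graphite. If all three look good, suspect the biofilm itself. A protein assay on a spare electrode will show whether there is simply little biomass, and smearing that persists after rapid stabilisation suggests dying cells, so try day three.

If the yield stays low, pool two or three electrodes per reactor or request a low-input library with rRNA depletion. Many facilities can use 10 to 100 ng, even at a RIN of 5 or 6. Process your planktonic comparators identically.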